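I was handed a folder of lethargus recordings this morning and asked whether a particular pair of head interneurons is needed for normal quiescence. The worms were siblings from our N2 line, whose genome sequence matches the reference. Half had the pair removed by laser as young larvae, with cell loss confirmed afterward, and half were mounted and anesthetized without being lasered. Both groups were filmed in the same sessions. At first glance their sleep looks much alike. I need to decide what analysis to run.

Ordinarily I would compare quiescence between groups, and the weakness of doing so is that separate strains can differ at unsuspected loci. I am thinking of stock-center ceh-17(np1), which carries fln-2(ot611) and has roughly normal totals until it is outcrossed. With a stock mutant, I would genotype and backcross before trusting a negative result.

These animals, however, are siblings from one sequenced wild-type line, and the cells were removed by laser. No mutant background came along with the treatment, and the mock group covers the handling. Crossing would accomplish nothing, so I will run the ordinary comparison.

I will score the movies by frame subtraction, calculate the fraction of quiescent frames in ten-minute windows, and summarize each animal's lethargus along with our usual bout measures. Then I will estimate the difference between ablated and mock animals. If its confidence interval excludes a meaningful loss, I will report that these neurons are not required for normal amounts of lethargus quiescence under our conditions.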